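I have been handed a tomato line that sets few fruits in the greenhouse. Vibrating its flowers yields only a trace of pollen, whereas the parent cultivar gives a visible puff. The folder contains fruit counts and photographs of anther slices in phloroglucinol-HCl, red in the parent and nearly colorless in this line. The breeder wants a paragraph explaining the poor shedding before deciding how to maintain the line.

A rushed paragraph would say that the anthers lack lignin and therefore stay shut, and both claims could be false. The red color comes mainly from coniferaldehyde residues, which can become scarce in a wall that is still lignified. These anthers might open perfectly well and have almost no living pollen to give. In that case, cutting them open would do the breeder little good.

I need at least three plants of each line, and the first two jobs matter most.

First, I will section anthers from late buds through fully open flowers and stain them with toluidine blue. Using the parent as my clock, I will score the opening of the septum and stomium. I will follow pollen numbers too, since a full young anther can lose its grains later.

Second, I will apply Alexander stain to anthers that have not yet shed, opening them on the slide if they are too thick to see through. Purple grains have cytoplasm, and collapsed green shells have aborted. Vibrated samples cannot tell me what stayed behind.

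Third, I will test survivors with DAPI and germination in vitro, remembering that mature tomato pollen normally has two nuclei.

Fourth, I will image cleared anther walls by confocal microscopy, with 405 nm excitation and 420–530 nm collection, matching regions and settings. Retained autofluorescence would suggest changed lignin composition, which only chemistry could prove. Losing that signal too would support reduced deposition.

Finally, I will put parental pollen on the line's pistils, where failed seed set would reveal a female defect. If one locus is responsible, I will cross heterozygotes and the parent in both directions. Fewer than 50% heterozygous offspring would indicate a gametophytic effect.

I will report failed dehiscence only for closed or late anthers holding pollen, and abortion for timely opening with collapsed grains. Today I can only say that the cause is unknown.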